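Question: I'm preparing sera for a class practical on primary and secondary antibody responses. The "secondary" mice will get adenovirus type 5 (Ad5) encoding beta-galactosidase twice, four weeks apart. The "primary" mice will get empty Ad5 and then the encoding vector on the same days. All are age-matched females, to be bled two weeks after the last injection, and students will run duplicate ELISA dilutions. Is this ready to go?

Best answer: Look at the history of the animals you're calling first-time responders. They will be new to the cargo but familiar with its packaging. Immune memory acts on packaging too, and can intercept a dose before its contents have much effect.

Your "primary" mice need Ad5 to enter cells and make beta-galactosidase, four weeks after being immunized against Ad5. That history usually lowers or wipes out antibodies to the encoded protein, along with CD8 responses. Students could see an almost flat primary curve and credit the whole gap to memory of beta-galactosidase. An empty-vector injection isn't an inert placeholder, and generally makes priming seem more powerful than it is.

Labs don't all get the same result, and some see antibodies go up, so check before the class. Add mice given buffer first and the encoding vector second, with the same dose, route and bleed date, and label their serum "primary". Keep the empty-vector serum as a third sample. Have students subtract the buffer-first mean log titer from each of the other two, which gives them the total priming effect and the vector's own effect on antibodies.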